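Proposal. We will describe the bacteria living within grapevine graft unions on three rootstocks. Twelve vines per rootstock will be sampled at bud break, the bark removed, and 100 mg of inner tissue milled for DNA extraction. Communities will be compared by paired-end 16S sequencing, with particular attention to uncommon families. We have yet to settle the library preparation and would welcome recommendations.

Review. The organisms of interest will contribute a sliver of each extract, and the remainder carries its own versions of the marker. Whenever wanted and unwanted material compete for the same detector, abundance largely decides what is recorded. Here the vine's plastid and mitochondrial rRNA genes could take most of the reads, and the uncommon families would be scored as absent.

I recommend starting with the chloroplast-discriminating V5–V7 pair 799F/1193R, and cutting out the bacterial band to leave the longer mitochondrial product behind. This can remove nearly all host reads from poplar and olive, but reports are inconsistent, and tomato galls can remain above 90% host. Since the reason is unknown, the applicants cannot assume that another woody plant will behave well. They should sequence and classify a pilot from their own graft unions, and retain the simple protocol if it is largely bacterial.

Should vine reads persist, they should obtain the small-subunit rRNA sequences of the organelles responsible, and design blocking oligos that match these exactly and bacteria poorly. Each needs a 3′ C3 spacer and a melting temperature above the primers'. The blockers belong in the first PCR, initially at 1–2 µM against 0.2 µM of each primer, with size selection retained. Before committing all 36 vines, they should compare about three extracts with and without blockers, beside a blank, for bacterial share and missing taxa.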